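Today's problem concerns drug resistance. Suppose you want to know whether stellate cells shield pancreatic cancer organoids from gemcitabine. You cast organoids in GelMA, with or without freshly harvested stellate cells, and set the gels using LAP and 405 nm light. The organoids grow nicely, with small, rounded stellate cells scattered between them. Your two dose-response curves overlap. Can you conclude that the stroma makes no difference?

Stellate cells can die from a cure that organoids survive, most likely because illuminated LAP releases radicals. Your curves may therefore compare two cultures that both lack functioning stroma. Look with a viability stain first.

Then rebuild the model. Feed the stellate cells medium containing 5 mM N-acetylcysteine for their last two hours before harvest, and wash three times so the gel still sets. You won't save every cell, so verify living, interconnected stars at about a week. Only then should you repeat the gemcitabine series and ask about resistance.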